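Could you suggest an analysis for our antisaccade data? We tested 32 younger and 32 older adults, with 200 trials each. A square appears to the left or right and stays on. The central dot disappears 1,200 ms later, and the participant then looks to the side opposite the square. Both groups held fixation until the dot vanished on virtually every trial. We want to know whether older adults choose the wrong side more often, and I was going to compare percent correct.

Go ahead with percent correct. It misleads when saccades start soon after the cue, because it then blends reflexive capture, rule lapses and response timing. Capture peaks near 100 ms in urgent tasks, and reflex-like errors often come at 160–250 ms in non-urgent ones. Your participants move at least 1,200 ms after the square appears, long after either window.

Calculate each person's proportion correct and report the group difference with a confidence interval across participants. Timing findings vary between labs, so confirm in passing that accuracy is level across your latencies.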